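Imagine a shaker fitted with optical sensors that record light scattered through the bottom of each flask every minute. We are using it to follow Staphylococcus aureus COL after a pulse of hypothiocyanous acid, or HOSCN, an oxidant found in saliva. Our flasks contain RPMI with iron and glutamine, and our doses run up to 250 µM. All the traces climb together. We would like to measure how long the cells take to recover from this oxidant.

These traces arise because accumulating cells scatter more light, so a temporary arrest appears as a plateau. Whether there is a plateau depends on the medium as well as the dose, whichever instrument is watching.

You might resist trying LB, thinking that broth would soak up the oxidant. Yet LB is where this strain is more sensitive. Expect roughly one to two hours of arrest from 135–250 µM, a range that leaves growth in supplemented RPMI almost untouched. We do not know whether RPMI consumes HOSCN or makes cells more tolerant.

So put both media on the shaker. At an independently measured OD540 of 0.5, give each your highest dose from one fresh batch, alongside matched buffer controls. If only LB stalls, the medium is implicated. If neither stalls, check your stock. Then titrate in LB, record for four hours, and measure each trace's time shift against its control. Plate before and after treatment, because scattering cannot distinguish living cells from dead ones. The evidence for this ranking is narrow, so retest it for another strain or oxidant.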